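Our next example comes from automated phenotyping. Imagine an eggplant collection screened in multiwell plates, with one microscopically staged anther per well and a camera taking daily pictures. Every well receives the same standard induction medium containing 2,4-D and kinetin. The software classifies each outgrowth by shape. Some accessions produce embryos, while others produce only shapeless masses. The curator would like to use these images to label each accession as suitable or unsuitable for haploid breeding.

What the camera measures is each genotype's response to one medium. That medium can determine whether a well-staged anther makes callus or embryos, so extra wells would probably repeat the same verdict. Before rejecting the callus-only accessions, split fresh anthers between the standard recipe and auxin-free, half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Count the two outcomes separately. Some accessions may give direct embryos within a month, although this is not established across eggplant. Record suitability for each medium, and leave good responders on the standard one.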